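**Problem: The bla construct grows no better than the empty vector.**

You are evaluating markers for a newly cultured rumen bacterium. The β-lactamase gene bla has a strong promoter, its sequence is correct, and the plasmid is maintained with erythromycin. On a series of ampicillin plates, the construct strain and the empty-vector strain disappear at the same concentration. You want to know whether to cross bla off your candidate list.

**Action:** Keep the gene until you have tried carbenicillin and liquid culture, because failure on ampicillin agar does not settle either case. Streak the two strains side by side on carbenicillin from 0.5 to 50 µg/ml, using 5 µg/ml increments between 5 and 25. Threefold dilutions can skip every useful dose. If both strains stop together, subdivide the interval below that step. Then titrate each antibiotic separately in broth. Look for doses at which only the bla strain grows, and confirm them with fresh transformants. Success is not guaranteed, so record each drug and medium separately.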